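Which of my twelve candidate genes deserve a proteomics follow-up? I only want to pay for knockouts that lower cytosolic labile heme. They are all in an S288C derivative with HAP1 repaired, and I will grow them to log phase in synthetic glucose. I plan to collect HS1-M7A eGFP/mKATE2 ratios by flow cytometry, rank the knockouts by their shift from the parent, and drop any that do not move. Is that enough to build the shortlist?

Best answer: Not yet, because you could discard real hits. The 20-60% occupancy that makes M7A popular belongs to Hap1-defective strains. Repairing HAP1 lowers it by roughly 30 percentage points, often to below 10%, without making cells heme deficient. A knockout can then lose heme and barely shift the ratio. M7A sometimes reaches 40%, though, so measure before choosing.

Read M7A and the higher-affinity HS1 in the untreated parent on two days. For each sensor, get R_empty after 14-16 hours of growth in 500 μM succinylacetone. Get R_full after 30 minutes at 30 °C in 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin, followed by washing. Untreated HS1 cannot replace this, since it may be unsaturated. Occupancy is (R − R_empty)/(R_full − R_empty).

If M7A is further from both limits than your replicate noise, rank with it. If it is bottomed out and HS1 is well loaded, try HS1. That baseline only suggests it will do better, so build your shortlist on HS1 once it has responded to partial depletion with lower succinylacetone doses.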